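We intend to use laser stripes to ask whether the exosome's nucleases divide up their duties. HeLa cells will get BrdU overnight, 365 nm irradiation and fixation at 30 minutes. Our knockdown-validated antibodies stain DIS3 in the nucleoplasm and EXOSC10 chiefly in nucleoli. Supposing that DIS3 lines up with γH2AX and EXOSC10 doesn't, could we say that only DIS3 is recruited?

Best answer: People will suspect a bad antibody, but you've validated both by knockdown.

The trouble is that you're comparing proteins with different starting positions. A dispersed protein is readily seen gathering at a new site. One that is stockpiled elsewhere must be spotted against its own glare, and probably has fewer molecules to send. The two tests therefore differ in sensitivity.

Here the handicap falls on EXOSC10, whose real stripes are easily missed beside the nucleoli. You could get exactly that result with both nucleases recruited, so it wouldn't establish a division of labour.

Free the nucleolar pool before comparing them. Give 40 nM actinomycin D for the hour before irradiation, and expect EXOSC10 stripes to become prominent at your 30-minute time point. DIS3 doesn't need this, but treat its dishes identically for the comparison, and include drug-free and drug-only controls. Hold the concentration at 40 nM so that it mainly affects RNA polymerase I, because inhibiting polymerase II impairs EXOSC10 recruitment and could hand you a second misleading negative.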